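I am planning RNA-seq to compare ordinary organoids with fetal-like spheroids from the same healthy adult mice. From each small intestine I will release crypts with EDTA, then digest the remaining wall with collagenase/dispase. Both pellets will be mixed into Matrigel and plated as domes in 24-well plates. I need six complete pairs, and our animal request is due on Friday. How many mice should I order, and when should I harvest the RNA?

Change how you seed the wall digest before you fix the order. Mixed straight into gel, it will give spheroids from only about a third of mice, so you would lose most pairs. If the cells first attach on top of set gel, expect most or all mice to be productive. Keep domes for the crypts, and handle the digest as follows.

1. Set 150–200 µL Matrigel in each well at 37°C.
2. Wash the pellet twice in basal medium (Advanced DMEM/F12 with antimicrobials) containing 2 mM EDTA, then twice in DPBS with 10% serum. Spin each time at 300 × g for five minutes at room temperature.
3. Resuspend in liquid EGF/Noggin/R-spondin (ENR) medium and spread about 250 µL on each gel.
4. Leave for one hour at 37°C in 5% CO2. This attachment is the step that matters, and an underlay beneath cells suspended in gel cannot replace it.
5. Gently remove the liquid and loose material, cover with 100–150 µL Matrigel, and let it set.
6. Add 500 µL ENR with 10 µM Y-27632. After 48 hours, switch to basal medium and feed every other day.
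7. Look for clear cysts around day six. Passage them while expanded but still clear, using ordinary domes every four to six days.

The evidence comes from one laboratory, so pilot a few mice, splitting each digest between this format and domes. Use the spheroid counts to set your well numbers, then budget six mice plus a small reserve. If animals fail, check attachment before ordering more.

Harvest once replating has removed the mesenchyme and the cysts keep growing without added growth factors. Judge purity by microscopy and epithelial markers, since the spheroids express some mesenchymal genes themselves. Differences from organoids may reflect medium or an apparently Lgr5-independent origin as well as cell state.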